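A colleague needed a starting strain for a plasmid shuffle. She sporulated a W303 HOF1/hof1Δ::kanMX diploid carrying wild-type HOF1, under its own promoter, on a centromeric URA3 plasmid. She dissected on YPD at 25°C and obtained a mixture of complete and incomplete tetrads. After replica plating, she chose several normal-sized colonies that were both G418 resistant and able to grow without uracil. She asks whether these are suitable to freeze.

A hasty review would wrongly reject these healthy colonies as suppressed mutants. That suspicion belongs to W303 spores with no functional HOF1, which die on YPD at 25°C and should be recovered and maintained on synthetic complete medium. Her chosen segregants inherited the HOF1 plasmid, as their growth without uracil indicates, so they make Hof1 and should grow normally on rich plates. Deletion spores that missed the plasmid may account for the gaps, but she did not need them. YPD was appropriate. She can grow the isolates with ordinary plasmid selection and freeze them.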